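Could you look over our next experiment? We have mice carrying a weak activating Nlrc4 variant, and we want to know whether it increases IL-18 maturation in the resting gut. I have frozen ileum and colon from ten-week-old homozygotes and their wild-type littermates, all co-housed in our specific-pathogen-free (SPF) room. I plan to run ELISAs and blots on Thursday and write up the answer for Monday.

A quick negative could wrongly label your variant silent. Commensals induce enough intestinal IL-18 to hide a mild increase, even between co-housed littermates. Without microbes, wild-type IL-18 nearly disappears, while mutation-driven IL-18 can persist.

If Thursday's samples look alike, rederive the line germ-free. Assay both genotypes from both housing conditions together, requiring a stronger cleaved 18 kDa band to claim increased maturation. For each segment, test whether the mutant-minus-wild-type difference is larger germ-free than SPF. Evidence for this masking is limited, so confirm that your wild-type background actually falls.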